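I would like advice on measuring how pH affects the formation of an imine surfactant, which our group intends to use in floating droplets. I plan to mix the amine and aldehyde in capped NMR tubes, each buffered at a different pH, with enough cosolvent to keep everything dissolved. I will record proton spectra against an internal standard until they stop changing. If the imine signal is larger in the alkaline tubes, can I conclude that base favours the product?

Yes, the ordinary interpretation applies. Trouble comes when people infer this chemistry from droplet movement in a shallow well continuously fed with acid and base. In one such emulsion, paired vortices form even with the amine or aldehyde left out, so circulation there is no evidence of product. Your tubes are closed, each has a fixed pH, and your signal comes from the imine itself. Nothing in your conclusion depends on what moves a droplet.

Use the same starting concentrations, solvent composition and temperature throughout. Choose a resolved imine peak, and allow a relaxation delay of at least five times the longest relevant T1 so that the integrals are quantitative. Then calculate:

Imine concentration = standard concentration × (imine integral / standard integral) × (protons in the standard peak / protons in the imine peak).

Divide by the starting concentration of the limiting precursor to obtain the yield, and confirm that each buffer has held its pH. Plot the final yield against pH, and take a rise as showing that base favours the imine in your solvent.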